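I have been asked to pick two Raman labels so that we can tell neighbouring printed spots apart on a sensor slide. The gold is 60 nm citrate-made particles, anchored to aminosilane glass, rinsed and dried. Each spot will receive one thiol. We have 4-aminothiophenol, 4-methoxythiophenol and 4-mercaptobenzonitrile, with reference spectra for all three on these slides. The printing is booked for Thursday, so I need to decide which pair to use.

The particles are already fixed to glass when they meet the thiol, and that decides how I should choose.

If they had to stay suspended, I would be wary of two of these bottles. Citrate gold stays dispersed through its negative charge, and thiols weaken that charge as they displace citrate. Electron donors such as amino and methoxy can bring a colloid down despite being polar. For a suspension I would therefore shortlist by strongly positive Hammett σp before looking at any spectra.

Here there is no dispersion to lose. The anchoring holds the particles in place, so σp gives me no reason to discard a candidate, and I can choose by spectral separation as usual.

I will overlay the three reference spectra. The nitrile band near 2225 cm⁻¹ stands clear of the ring bands, so that compound is my first label. Its partner will be whichever of the others gives the stronger, more reproducible distinguishing band at our laser settings. Then I will print a spot of each, rinse, and map both to confirm that I can tell them apart.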